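Living things carry yesterday's conditions into today's experiment. Human cells fed abundant glucose can show almost no oxidative cross-linking of the protein p53 when given peroxide, even if the exposure takes place in sugar-free buffer. Their earlier diet probably equips them to remove the links as fast as they form.

Similarly, mice of a standard laboratory strain learn fear more readily after witnessing other mice being trained. Solitary housing, begun just a day before they watch, blunts that learning for unknown reasons. Either weak response could be mistaken for a fixed inability.

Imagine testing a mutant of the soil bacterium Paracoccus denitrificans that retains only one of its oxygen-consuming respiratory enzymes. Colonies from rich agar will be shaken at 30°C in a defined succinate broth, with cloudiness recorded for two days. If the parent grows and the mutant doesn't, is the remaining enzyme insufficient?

This test, too, follows just one kind of past, whose influence may not have faded. The rich plate stands where the glucose or lonely cage stood, and could make the enzyme seem less capable than it is.

For Paracoccus this is conjecture, but another bacterium gives grounds to check. Bordetella bronchiseptica left with only the oxidase Cta1 won't grow in defined Stainer-Scholte broth directly from blood agar. Passage on a solid version of that broth restores nearly normal growth, though the mechanism is a mystery.

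Before judging the enzyme, then, solidify the succinate medium with about 1.5% agar and restreak both strains on it. Inoculate broth equally from rich and succinate plates. Mutant growth only from the latter would implicate its previous medium, with sequencing to check for compensating mutations. Failure from both would support a real defect in that broth.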